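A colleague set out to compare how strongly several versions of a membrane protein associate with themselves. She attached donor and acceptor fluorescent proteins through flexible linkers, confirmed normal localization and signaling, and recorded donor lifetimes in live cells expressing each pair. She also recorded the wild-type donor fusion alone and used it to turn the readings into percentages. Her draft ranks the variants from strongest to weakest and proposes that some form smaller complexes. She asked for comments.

Measure every variant's donor fusion alone, in the same session as its paired sample. The ranking currently assumes that mutations leave the donor's lifetime untouched, but a distant substitution can move it by as much as the whole FRET effect while the protein behaves normally. A longer baseline then pushes a variant down the ranking, and a shorter one pushes it up. Neither the reason for these shifts nor their frequency is established. A common reference is acceptable only once the baselines are shown to agree well within the differences of interest.

Look at those baselines first, using one compartment and one set of acquisition settings. Where a variant departs from replicate scatter, verify its construct and collect an emission spectrum. If the spectrum is displaced, reassess crosstalk, detection corrections and the Förster radius.

Next, rebuild the ranking with E(v) = 1 − τDA(v)/τD(v), using amplitude-weighted paired and donor-only lifetimes for each variant v. Values below zero suggest an unsuitable reference. Cover a broad donor-to-acceptor range, such as 1:1 to 1:40, with measured expression and low surface density, and run a non-interacting membrane control to gauge crowding.

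The claim about smaller complexes requires full decays, as per-cell means cannot support it. Pool the membrane photons, normalize the decays, and divide each paired decay by that variant's donor-only decay. Fit the ratio to (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), taking account of instrument response and letting residuals justify each extra component. The constant term estimates donors lacking detectable FRET, and each fraction xᵢ transfers at rate kᵢ.

Then plot Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ versus acceptor fraction. Pure dimers gain active donors at roughly unchanged efficiency, whereas an upward trend unexplained by crowding suggests larger assemblies. A low-ranking variant may still be dimeric.

Finally, test the conclusions by another technique, such as co-immunoprecipitation, and describe any exact subunit count as model-dependent.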